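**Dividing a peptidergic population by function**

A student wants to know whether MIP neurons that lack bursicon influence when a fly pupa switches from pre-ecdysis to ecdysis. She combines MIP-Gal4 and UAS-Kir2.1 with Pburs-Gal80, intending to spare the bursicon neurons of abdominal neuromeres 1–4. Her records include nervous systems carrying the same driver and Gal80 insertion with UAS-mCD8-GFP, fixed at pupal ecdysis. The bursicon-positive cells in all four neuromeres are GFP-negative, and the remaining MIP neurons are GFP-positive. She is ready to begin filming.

The usual approach is to take the Gal80 line named for the marker of the cells to be spared. Its flaw is that a matching name does not ensure enough Gal80 to block the Gal4 in each cell. CCAP-Gal80, for instance, leaves some MIP-Gal4 activity in these very neurons, although they express CCAP. Because they initiate ecdysis, such a leak would be expected to favour delay. In that situation, one turns to a line made from a co-expressed gene.

This student has no such difficulty. Her preparations show suppression of her own driver, in every segment she needs, at the stage she will score. The obvious line is the right one, and she can proceed in the ordinary way.

First, she collects animals carrying MIP-Gal4, UAS-Kir2.1 and Pburs-Gal80, reared under the conditions used for the staining. Alongside them she raises the parental controls, which establish normal timing, and animals without Gal80, which show the effect of silencing the entire pattern.

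Second, she films all groups at the same temperature, beginning before pre-ecdysis. The switch normally comes after about nine minutes, but it can take over an hour or fail when the initiating neurons are silenced. Recordings must therefore run well beyond an hour where necessary.

Third, she subtracts the time of pre-ecdysis onset from the time of ecdysis onset for each animal. She also reports any animals that never switch, since dropping them would conceal the strongest effects.

Finally, she compares the experimental group with each control. A shift relative to both parents can be assigned to the bursicon-negative part of the MIP-Gal4 pattern. That part includes the CCAP/MIP neurons of neuromeres 8–9, which are mapped as lacking bursicon and so belong among her intended targets. She needs no additional Gal80 line to answer her question.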